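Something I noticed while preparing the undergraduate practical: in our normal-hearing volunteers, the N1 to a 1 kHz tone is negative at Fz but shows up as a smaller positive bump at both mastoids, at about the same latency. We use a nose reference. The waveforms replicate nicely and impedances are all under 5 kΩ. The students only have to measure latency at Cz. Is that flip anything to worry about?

No, that flip is just what you should see with a nose reference. Much of N1 comes from auditory cortex on the upper surface of the temporal lobe, where the sources act as roughly vertical dipoles. Fz and Cz see the negative end, the mastoids see the positive end, and the nose sits near the line between them. The smaller size at the mastoids is normal too.

The students can go ahead and measure latency at Cz, taking the most negative point between about 70 and 150 ms. Keep the tone level, rise time, presentation rate and filters the same across groups so that their numbers are comparable, and mark which way is up on the plots so that nobody measures P2 by mistake.

If you have five minutes spare, have them re-reference to the average of the mastoids. N1 at Cz will grow, because they are subtracting a positive value from a negative one, while its latency should barely move. It makes a nice demonstration that every waveform is a difference between two sites.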